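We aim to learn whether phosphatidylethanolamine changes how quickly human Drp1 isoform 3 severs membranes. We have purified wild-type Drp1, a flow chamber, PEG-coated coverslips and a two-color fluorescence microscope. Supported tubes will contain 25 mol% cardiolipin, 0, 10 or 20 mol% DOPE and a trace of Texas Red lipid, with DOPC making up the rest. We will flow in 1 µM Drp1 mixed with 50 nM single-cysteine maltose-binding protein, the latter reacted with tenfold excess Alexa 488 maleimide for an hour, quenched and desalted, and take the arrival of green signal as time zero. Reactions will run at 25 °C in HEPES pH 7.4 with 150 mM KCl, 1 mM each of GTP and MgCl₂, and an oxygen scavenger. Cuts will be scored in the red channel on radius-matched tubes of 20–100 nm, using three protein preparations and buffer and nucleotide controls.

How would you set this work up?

The green marker caught my eye first, because most of that tenfold excess of maleimide never attaches to maltose-binding protein. If it reached Drp1 still reactive, it could modify cysteines and alter assembly. But it is quenched and then desalted, so whatever slips through should be an unreactive, water-soluble dye that arrives with the same flow and reports essentially the same time zero. The labeled protein, at one molecule per twenty of Drp1, has little reason to bind PEG or anionic tubes in 150 mM KCl.

Drp1 itself can be taken up by cardiolipin upstream of the field, so its front could trail the green one. With passivated glass and a 1 µM supply flowing in, I would expect that lag to be short beside the wait for a cut, though I am less sure of this than of the dye chemistry. Some GTP will turn into GDP on the way, but Drp1 hydrolyzes it slowly off the membrane and should barely dent 1 mM within minutes.

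As for the lipids, DOPE and cardiolipin can favor nonbilayer structures, raising the risk of tubes that break unaided. With at least 55 mol% DOPC and much of the magnesium bound to GTP, that seems unlikely, and the buffer controls would reveal it, along with any photodamage the scavenger misses. DOPE might also shift tube radius and thereby mimic a change in activity, which radius matching handles. Strong sorting of DOPE between tubes and their reservoir is improbable at these radii, since individual lipids sense such curvature only weakly. The nucleotide controls separate breakage caused by binding alone from GTP-driven fission.

I would set it up exactly as described. A shift in time to cutting that follows DOPE content across all three preparations can reasonably be read as an effect on overall severing speed, from binding through scission.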